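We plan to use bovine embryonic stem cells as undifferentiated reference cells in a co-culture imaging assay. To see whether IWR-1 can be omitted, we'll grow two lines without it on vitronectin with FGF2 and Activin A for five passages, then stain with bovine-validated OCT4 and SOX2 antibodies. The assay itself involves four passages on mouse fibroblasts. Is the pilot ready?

Best answer. Antibody specificity would be the usual worry, but yours are validated for cattle. What catches my eye is that the pilot leaves out a partner present in the assay. Something inert in isolation can matter in company: quinate alone doesn't light up bacteria carrying a muconate sensor, yet boosts their response to the precursor benzoate.

Your fibroblasts probably supply WNT, which IWR-1 counters, so the pilot could approve a medium in which your reference cells later lose their markers.

These cells can do without IWR-1 on vitronectin while still needing it on feeders or under WNT stimulation. Experience differs among labs, so verify this. Cross 2.5 µM IWR-1, present or absent, with the WNT agonist CHIR99021 at 3 µM, present or absent, for five passages. The agonist should erase both markers unless IWR-1 is there. Test withdrawal on fibroblasts too, and plan to retain IWR-1 in the assay.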